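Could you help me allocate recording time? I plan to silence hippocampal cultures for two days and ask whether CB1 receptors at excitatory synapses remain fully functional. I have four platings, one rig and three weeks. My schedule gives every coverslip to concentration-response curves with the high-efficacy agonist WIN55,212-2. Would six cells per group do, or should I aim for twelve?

Before choosing a number, notice that every cell receives the same very effective stimulus. If a response needs only a little of the underlying activity, impaired and healthy samples look alike however many you measure. Yeast with faulty RNA splicing can grow as well as normal yeast, because a little correctly spliced product suffices. The growth defect emerges with a gene that is harder to splice.

WIN is probably your easy gene, able to work through a small fraction of the receptors. Twelve cells might only make you more confident in a false "fully functional".

CB1 can lose enough function to all but abolish endocannabinoid signalling with no change in WIN's plateau or EC50. Experience differs among labs, so find out in your preparation. Divide each plating among three agonists, with silenced and control sisters for each: 2-AG at 0.1–10 µM, the partial agonist THC at 0.01–1 µM, and WIN. Stimulate at 0.1 Hz, since faster rates weaken inhibition by partial agonists. Begin with about six cells per group for each drug, and set the final number from the scatter in the 2-AG and THC responses.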